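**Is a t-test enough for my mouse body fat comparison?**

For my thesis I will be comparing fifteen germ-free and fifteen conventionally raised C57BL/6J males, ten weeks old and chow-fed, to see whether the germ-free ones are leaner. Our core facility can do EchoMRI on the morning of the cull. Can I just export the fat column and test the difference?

**Best answer**

Testing that column is common, but its germ-free values are unreliable. They fall by widely differing amounts, up to half, once the mice are dead and their large caeca removed. Most likely some caecal contents get scored as fat, though death and dissection might play a part.

Weigh fat pads, which leaves those contents out. Ask a labmate to remove the caeca out of your sight and code the carcasses. Then dissect inguinal white, visceral white and interscapular brown fat to identical boundaries. Test each pad's weight, and call it an adiposity index in your thesis.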